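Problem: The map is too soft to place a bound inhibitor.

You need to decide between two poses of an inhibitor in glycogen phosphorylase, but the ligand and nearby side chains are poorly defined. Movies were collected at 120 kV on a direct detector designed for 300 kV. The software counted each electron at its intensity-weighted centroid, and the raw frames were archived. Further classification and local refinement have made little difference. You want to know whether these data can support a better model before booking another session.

Likely contributor: Counting has misplaced the electrons that lit up many pixels, which can be about a quarter of the total at this voltage. Faint outlying charge, probably from backscattering, pulls their centroids away from the entry point. The brightest pixel is a clearly better position, and sharing the count evenly across the event is better still.

Remedy:

1. Gain-correct and threshold the sparse raw frames, then group connected pixels into events.
2. Start by calling events of five or more pixels large. To confirm this cutoff, reconstruct each size separately with equal event counts and identical particles and alignments. Look for a sharp deterioration in half-map Fourier shell correlation (FSC).
3. Keep sub-pixel centroids for small events.
4. For every large event of N pixels, add 1/N to each pixel. This is the essential change, because it damps the high-frequency noise from poorly located electrons.
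5. Rebuild the map with all events and the old alignments. Calculate the signal-to-noise ratio, SNR = 2FSC/(1 − FSC), and plot new SNR divided by old SNR against frequency. Expect a gain of roughly a fifth at half Nyquist.
6. Reprocess from motion correction onward before fitting the inhibitor. Better images also align better, so this can give more than the tenth of an ångström or so available with fixed alignments.

If your format accepts only points, store large events at their brightest pixels and flag them. Before adding their image to the small-event image, multiply its Fourier transform by sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)], where NPS is the noise power spectrum and measurements use equal counts.

Limits: Evidence covers one detector model, so confirm the ranking on yours. Chromatic aberration may still limit detail. If both poses fit the new density, report the pose as unresolved.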